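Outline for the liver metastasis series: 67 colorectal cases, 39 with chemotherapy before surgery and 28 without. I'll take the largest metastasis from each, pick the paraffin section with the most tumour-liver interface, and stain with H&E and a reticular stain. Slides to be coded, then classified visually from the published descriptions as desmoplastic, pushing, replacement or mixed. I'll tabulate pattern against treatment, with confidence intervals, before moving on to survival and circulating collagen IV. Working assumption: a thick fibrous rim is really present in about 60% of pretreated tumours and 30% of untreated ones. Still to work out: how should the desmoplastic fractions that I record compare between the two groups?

Let's put the expected counts on the board. Sixty percent of 39 gives about 23 pretreated tumours with a rim, and 30% of 28 gives about eight untreated ones. What could stop us recording that?

The first concern is that we are judging by eye. However, a thick fibrous band separating tumour from hepatocytes is the easiest of these patterns to recognise, and the reticular stain helps distinguish it from compressed liver plates or the preserved framework of replacement growth. If we miscalled one case in ten in each direction, we would record about 58% and 34%. Erasing the difference would take nearly random calls or a strong bias tied to treatment. Coding limits that bias, and although necrosis or central scarring may hint at chemotherapy, neither is readily confused with a continuous peripheral rim.

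The second concern is that one section samples only part of the margin, and tumours with incomplete rims may be called mixed. That could lower both fractions somewhat, depending on our cutoff, which we should fix beforehand. To close the gap, though, we would have to reassign about half the rimmed pretreated tumours and none of the untreated ones. With thick rims and the section showing the most interface, that is implausible.

So we should record a desmoplastic fraction roughly twice as high after chemotherapy, about 23 of 39 against 8 of 28, or near 60% versus 30%. The 30-point difference would carry a rough 95% confidence interval of 7 to 53 points, so its direction should be clearer than its size. That would be a real difference between the resected tumours, although the table alone cannot tell us whether chemotherapy produced the rims or whether selection for treatment and surgery contributed.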